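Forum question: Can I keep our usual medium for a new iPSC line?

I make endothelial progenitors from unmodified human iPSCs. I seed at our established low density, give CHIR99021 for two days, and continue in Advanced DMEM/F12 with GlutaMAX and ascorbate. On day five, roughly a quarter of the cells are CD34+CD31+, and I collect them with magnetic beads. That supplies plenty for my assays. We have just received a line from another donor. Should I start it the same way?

Best answer: Yes, keep your protocol. Advanced DMEM/F12 becomes a problem when doxycycline-induced ETV2 alone drives the conversion. That route needs nearly confluent cells in plain, insulin-free DMEM/F12 to reach high purity without sorting. Your cells are unmodified and pass through mesoderm in response to CHIR99021, so that advice does not carry over. Your medium suits this route, and a mixed population followed by bead enrichment is normal. Run the new donor beside your established line, titrate CHIR99021 and seeding density as usual, and check purity after sorting.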